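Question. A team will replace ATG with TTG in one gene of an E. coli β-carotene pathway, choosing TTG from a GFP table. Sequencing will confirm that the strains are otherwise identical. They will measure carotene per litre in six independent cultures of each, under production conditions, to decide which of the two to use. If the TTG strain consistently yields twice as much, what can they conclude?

Model answer. The codon was selected using a figure from another gene, and a figure moved between contexts can mislead. Start-codon strengths shift severalfold and change rank between genes, which is why finding an optimum calls for randomizing the target's own start and screening. TTG may well behave quite differently here than on GFP.

For that error to spoil a conclusion, however, the borrowed figure must enter the argument. This team is choosing between two strains on directly measured yield. Whether TTG gives a third of the usual enzyme, or more than ATG does, the carotene in the flask is what was measured. They can conclude that the substitution doubles yield under these conditions, and should adopt the TTG strain with no codon calibration.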